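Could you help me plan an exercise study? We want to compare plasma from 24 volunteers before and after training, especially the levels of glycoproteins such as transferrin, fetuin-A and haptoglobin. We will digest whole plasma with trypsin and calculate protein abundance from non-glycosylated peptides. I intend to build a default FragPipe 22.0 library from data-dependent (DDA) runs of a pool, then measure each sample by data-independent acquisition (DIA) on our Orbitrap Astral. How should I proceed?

Your library plan is appropriate. The time to worry is when the analytes are glycopeptides: with enriched plasma, FragPipe 22.0's default glyco-N-DIA workflow leaves nearly half of those identifications out of its library. Your abundances come from non-glycosylated peptides, so they do not depend on any glycoform being retained, even though the parent proteins carry glycans.

1. Reduce, alkylate and digest all samples by the same protocol. Keep each volunteer's pair in one preparation batch, so that batch differences do not resemble training effects.
2. Combine equal aliquots of the digests into a pool, and acquire your DDA runs from it. Fractionate part of the pool if you need more depth.
3. Search those files in FragPipe against the human proteome with decoys and contaminants. Use ordinary tryptic settings, with variable methionine oxidation and fixed cysteine carbamidomethylation if you alkylate with iodoacetamide.
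4. Filter to a 1% false discovery rate at the peptide and protein levels, and export the default library.
5. Acquire the individual samples by DIA with the same column and gradient. Randomize the order, and inject the pool regularly to track drift.
6. Quantify against the library with DIA-NN inside FragPipe, filtering precursors and protein groups to a 1% false discovery rate.
7. Review the pool's reproducibility and each sample's missing values. Look at the chromatograms for your three named proteins, preferably using at least two unique peptides for each.
8. Take the log2 of the normalized protein abundances, and subtract each volunteer's baseline from their post-training value.
9. Test those paired differences, apply a Benjamini–Hochberg correction across proteins, and report fold changes with confidence intervals.

Go ahead with the default library, and use it for all 48 samples.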